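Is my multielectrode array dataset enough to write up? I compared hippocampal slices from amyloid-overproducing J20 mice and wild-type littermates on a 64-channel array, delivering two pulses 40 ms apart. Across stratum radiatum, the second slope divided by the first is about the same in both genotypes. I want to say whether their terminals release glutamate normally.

Matching ratios do not rule out abnormal release. Every electrode depends on AMPA receptors, whose resting desensitization by amyloid could mask an increase. This remains unreplicated, and reports are mixed even on whether desensitization ordinarily shrinks the ratio.

Check your animals by comparing FM1-43 unloading or pHluorin signals between genotypes, and trust that most. Either direction is possible, since low oligomer levels can promote release and higher levels can inhibit it. For corroboration, record both genotypes in 100 µM cyclothiazide to block desensitization, gauging its own action against time-matched, drug-free slices.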